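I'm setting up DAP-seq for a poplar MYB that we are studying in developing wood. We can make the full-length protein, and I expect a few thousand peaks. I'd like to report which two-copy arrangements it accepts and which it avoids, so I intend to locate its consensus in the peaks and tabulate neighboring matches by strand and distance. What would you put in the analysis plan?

Keep your tabulation for wide gaps, and put some of that protein into SELEX before saying it avoids any tight arrangement. Your search requires both halves to look like the monomer site. Arabidopsis AtMYB2 breaks that rule in vitro: in outward-facing pairs separated by 0–1 bp, one half favors quite different bases, so an abundant site goes uncounted. Most related MYBs lack those particular sites, but some have altered halves, which is reason to check yours.

First, do high-throughput SELEX with the full-length protein on 101-bp random inserts. Turn enriched seeds and their one-mismatch neighbors into matrices spanning the whole dimer. Allow several for each arrangement and, above all, let both halves depart from the monomer.

Second, calculate each matrix's hits in real peaks divided by its hits in shuffled peaks, beginning at p = 0.00001. Outperforming your strings is not decisive, since mismatch tolerance and protein specificity may contribute.

Third, substitute the informative bases of any unusual half and scan again. Look for a severalfold loss. Little change suggests that the ordinary half may be responsible.

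Fourth, give bound and unbound 200-bp genomic windows their best-match scores, and see whether adding each dimer to the monomers increases the area under the precision–recall curve. An increase supports the altered motif. Expect low accuracy overall, and don't dismiss a wide dimer for adding little.

Fifth, if you borrow a matrix, such as AtMYB2's, simulate selection with just the poplar protein's looser motif. Reproducing the enrichment that way means overlap between motifs is enough to explain it.

Sixth, run gel shifts at several protein concentrations with intact, mutated-half and single-site probes.

While waiting, reserve some peaks. In the rest, align and orient monomer matches and look for adjoining non-consensus words enriched relative to matches outside peaks. A recurring word is worth trying as the basis of a matrix, tested on the reserved peaks from the second step onward. Describe tight gaps without enrichment as unresolved until the matrices are ready.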